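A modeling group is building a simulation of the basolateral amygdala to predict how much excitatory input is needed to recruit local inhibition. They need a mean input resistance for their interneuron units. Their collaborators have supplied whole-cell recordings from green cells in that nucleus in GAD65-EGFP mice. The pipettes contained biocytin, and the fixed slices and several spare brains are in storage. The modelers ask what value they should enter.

Most people would first average all the recordings. However, cells entered this dataset by expressing EGFP, and the line's preference for interneurons in cortex does not hold here. Around a third of green cells appear to be principal neurons.

Let f be their share of the recordings, E their mean resistance, and I the interneuron mean. The pooled mean is M = (1 − f)I + fE, so its error is M − I = f(E − I). More recordings will not shrink this bias. If principal neurons have lower resistance, the simulated interneurons will need too much input to fire.

Recovering I requires identifying the cells individually, because M alone cannot separate the terms. Process every fill. Assign sparsely spiny cells with VGAT-positive boutons to I, and densely spiny, CaMKII-positive cells to E. Spike width and soma size are unreliable guides, since CCK basket cells resemble principal neurons in both. Enter the confirmed interneuron mean, then rerun the simulation with unresolved cells included.

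The one-third figure is provisional, so count CaMKII-positive green cells in the spare brains. If f falls far below their share, revisit classification and cell selection.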